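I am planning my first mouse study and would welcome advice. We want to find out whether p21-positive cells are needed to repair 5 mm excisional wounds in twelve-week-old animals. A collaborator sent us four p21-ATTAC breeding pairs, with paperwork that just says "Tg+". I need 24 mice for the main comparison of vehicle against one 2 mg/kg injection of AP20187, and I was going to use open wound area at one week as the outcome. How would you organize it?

Start by finding out what "Tg+" means for each breeder. At this dose you can expect delayed closure in homozygotes, whereas heterozygotes may heal normally, probably because they express too little caspase. Using every positive pup could therefore bury a real effect.

First, run an assay that detects both the inserted and the empty locus, since a simple transgene band cannot show zygosity. Alternatively, use genomic qPCR against a reference gene. Calibrated to a known heterozygote, 2^(−ΔΔCt) is about two in homozygotes.

Second, plan for 24 homozygotes by dividing by their expected share of the litter. You need about 96 pups from heterozygous pairs, 48 from homozygote-by-heterozygote pairs, or 24 from homozygous pairs. A wild-type parent gives none. Breed extras for histology and timing.

Third, give drug or vehicle shortly before excision. Cells bordering the wound turn existing mRNA into p21 in as little as an hour and a half, and removing them days later may achieve nothing even though they are plentiful. Test that with a cohort dosed on day 3, and treat some wild types to control for the drug itself.

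Fourth, make days 1–3 your primary outcome, because an early lag could be gone by one week. Photograph daily, divide each area by its starting value, and measure epidermal tongues in early sections.

Fifth, stain for p21 protein at around 24 hours, as the transcript is there even without injury. Score each skin layer separately. Dermal cells may fall while keratinocytes remain, and your conclusion covers only what you removed.

Finally, corroborate the finding with the p21 inhibitor UC2288, comparing 10 mg/kg on days 0–2 with the same dose on days 3–5.

Labs do not all agree, and the zygosity evidence is slim. Run some heterozygous littermates in parallel and let the depletion counts show what works in your colony.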